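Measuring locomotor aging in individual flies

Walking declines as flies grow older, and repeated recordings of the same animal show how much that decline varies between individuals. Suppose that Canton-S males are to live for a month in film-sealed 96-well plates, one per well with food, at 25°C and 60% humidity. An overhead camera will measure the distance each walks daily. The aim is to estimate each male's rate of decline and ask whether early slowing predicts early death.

The central requirement is a fresh plate every 2–3 days. Weekly replacement is attractive because it saves work and interrupts filming less often, but Canton-S males kept that way have poorer four-week survival. Their records end early, and deaths due to housing can be misread as the natural end of a decline.

The reason is unsettled. Condensation is one candidate, and drying or spoiled food is another. Because a transfer renews food, walls and film at once, it helps without revealing which of them matters. Using 48- or 24-well plates gives no such benefit.

1. Dispense 170 µL of food into each well, a serviceable amount that has not been shown to be the best. Let it set and seal the plate with film.
2. Aspirate each male, without anesthesia, through a cross cut in the film.
3. Every 2–3 days, move him to the same position in a fresh plate, which preserves his identity.
4. Transfer all comparison groups on those days too. Even a w1118 reference group, which tolerates weekly changes, follows the schedule of the more sensitive strain.
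5. Log deaths daily, and mark transfer times so that movement provoked by handling can be recognized.
6. If the work extends to full lifespan, keep males in ordinary vials as well. Frequent changes are not known to restore a full lifespan, so switch to vials if the plates fall short.

A new strain or sex can qualify for weekly changes through a four-week check. Keep at least two plates on each schedule and count deaths on the same days. Accept weekly changes for assays of that length only if survival is similarly high on both.

For Canton-S males under these conditions, the choice is already clear. Build the month of filming around transfers on Mondays, Wednesdays and Fridays.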